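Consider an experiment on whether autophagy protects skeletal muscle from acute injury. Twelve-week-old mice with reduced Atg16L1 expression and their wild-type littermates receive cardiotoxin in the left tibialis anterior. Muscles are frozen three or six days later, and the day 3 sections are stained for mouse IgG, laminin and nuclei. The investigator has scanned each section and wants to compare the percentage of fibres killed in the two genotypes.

The usual approach counts every IgG-positive fibre as dead, but uptake shows only permeability. When autophagy is attenuated, fibres across most of a section can admit IgG, internalise dystrophin and apparently survive. Score positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Reserve necrosis for positive fibres with infiltrate, which are typically small or irregular. Express each class as a percentage of all fibres. Because evidence for survival is limited, inspect the corresponding region at day 6: survivors should be full-sized with peripheral nuclei, and replacements small with central nuclei.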